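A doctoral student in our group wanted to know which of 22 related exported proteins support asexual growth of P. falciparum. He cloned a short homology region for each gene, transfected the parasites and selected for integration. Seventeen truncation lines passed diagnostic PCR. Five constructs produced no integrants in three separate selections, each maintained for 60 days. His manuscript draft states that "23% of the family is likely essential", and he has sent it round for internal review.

The 23% should come out of the manuscript. It measures how often disruption failed, which includes bad constructs and difficult loci. Those obstacles return with each selection, however long the dishes are kept.

Begin with the expected background, f × 22, where f is the share of dispensable genes that yield no integrants. Taking f as about a sixth gives nearly four, so five is unremarkable. Support for that rate is limited, and he should estimate his own from targets already known to be dispensable.

He can also calculate what a single failure means. Assuming that essential genes always fail and make up a fraction p of the set, the probability of essentiality is p / [p + (1 − p)f]. If redundancy puts p near one in twenty, about three quarters of failures would involve dispensable genes.

The necessary revision is therefore to enter all five as "Undetermined (no integrants recovered)". He should next check whether anyone has made a verified knockout of them. Transposon predictions belong in a separate column, and reported knockdown defects need caution, because neither reliably foretells the effect of deletion.

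For genes still unresolved, he should use DiCre to remove the coding region or a part required for function. After confirming excision by PCR, and disappearance of the protein where it is detectable, he should compare induced and mock-treated parasites through roughly four cycles.

Only a halt in proliferation justifies "Essential". Independent clones are the appropriate cross-check here, since knocksideways is unsuitable for proteins in the secretory pathway. Verified mutants that continue growing are "Dispensable in vitro", with the evidence identified as disruption or excision and growth measurements given separately. Anything untested stays undetermined and contributes nothing to the essential tally.

The discussion should add that these labels concern asexual culture under his conditions. The proteins may matter in other stages or when their relatives are also missing.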